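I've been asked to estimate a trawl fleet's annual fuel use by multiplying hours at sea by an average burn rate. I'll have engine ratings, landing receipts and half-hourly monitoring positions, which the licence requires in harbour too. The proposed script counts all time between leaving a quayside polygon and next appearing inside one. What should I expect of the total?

I notice that only one kind of observation can stop the clock. When a rule is modelled on well-recorded cases, poorly recorded ones fail it systematically. I remember this from mass spectrometry, where a default intensity threshold keeps a compound's strong ion but can throw out the weak relatives needed to establish its mass. The output still looks healthy.

My weak cases are stays when the unit says nothing. The script would run straight through them, charging a moored boat for fuel at its seagoing rate. I therefore expect an overestimate, whose size depends on how long those silences last.

The licence is no assurance, since as many as about one trip in eight could lack a harbour record at one end. Flagging them would leave their hours unknown, and deleting them would lose real fuel use. I'll tabulate gaps by port, then look for boats last seen heading in and next seen heading out. Where the gap exceeds travel to the dock and back by enough for a stop, I'll split the trip, with thresholds tuned for that port and receipts as corroboration. Each end gets its distance to the dock divided by speed, and only those dock-to-dock hours get multiplied by the burn rate.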